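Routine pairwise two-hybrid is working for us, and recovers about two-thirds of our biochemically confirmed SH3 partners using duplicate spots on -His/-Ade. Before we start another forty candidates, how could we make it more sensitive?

The easiest gain is to relax the selection, since -His/-Ade together is stringent and SH3 interactions are often weak. Recovering two-thirds is already good for two-hybrid, though, so I'd add to your current setup rather than rebuild it.

Spot the same cultures onto -Leu/-Trp/-His containing adenine, with 0, 1 and 3 mM 3-AT, alongside your usual plates. Use an OD600 of about 0.5 and two tenfold dilutions, and read on days 3, 5 and 7. Score each pair against its own empty-vector controls, because background will rise too.

Next, test both orientations, which often recover different partners. Proline-rich regions can autoactivate as baits, so check those first. For large or membrane-associated candidates, try a soluble fragment of 50 to 100 residues around the likely motif.

Duplicates can also miss a real pair that activates the reporters in only a minority of colonies. How common this is remains unclear, so check your missed partners by patching 50 to 100 colonies each, without pooling, alongside equal numbers of empty-vector controls. A fraction reproducibly above background counts as positive, even if most colonies fail.

Before starting the forty, spend a week or two trying these conditions on your missed partners, a few known positives and some non-binders. An SH3 mutant with the conserved binding-site tryptophan changed to alanine makes a good specificity control. Keep whatever recovers more partners without bringing up the negatives, and take promising candidates that stay negative straight to pull-downs.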